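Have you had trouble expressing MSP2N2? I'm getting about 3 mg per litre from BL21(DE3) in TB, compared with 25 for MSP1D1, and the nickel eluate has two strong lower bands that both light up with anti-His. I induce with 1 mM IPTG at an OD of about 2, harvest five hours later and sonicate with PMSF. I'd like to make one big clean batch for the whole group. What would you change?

My best bet is proteolysis, to which MSP2N2 is more prone than MSP1D1. The tag is N-terminal, so those bands probably lack the C-terminal end, and more nickel washing won't remove them.

Before scaling up, grow a small culture, boil cells directly in SDS buffer hourly after induction, and blot them beside your lysate.

- If fragments accumulate during induction, harvest earlier. I'd start with a fresh transformant, induce as usual, drop to 28 °C after an hour and harvest at two to three hours.
- If they appear after lysis, add an EDTA-free inhibitor cocktail alongside fresh PMSF and 1% Triton X-100, sonicate in short bursts on ice and load immediately.
- If they are a constant proportion from the start, suspect incomplete translation or recombination between the repeats. Check the plasmid by digest and sequencing, and if it is intact, try inducing at 20 °C.

For the big batch, wash the nickel column with 1% Triton, then 50 mM cholate, then detergent-free buffer with 40 mM imidazole. Remove remaining fragments on Superdex 200 in 20 to 50 mM cholate, which discourages their association with full-length protein, and pool by gel. Dialyse and freeze aliquots at −80 °C.

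Expect less than MSP1D1 even then, so size the culture from your pilot's final yield.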